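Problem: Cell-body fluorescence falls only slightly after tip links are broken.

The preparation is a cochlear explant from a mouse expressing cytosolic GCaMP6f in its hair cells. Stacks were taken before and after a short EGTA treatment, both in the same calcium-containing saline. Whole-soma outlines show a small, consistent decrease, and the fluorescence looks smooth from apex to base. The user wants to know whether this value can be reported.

Averaging over the whole soma is standard, and its weakness is that any unresponsive fluorescence inside the outline dilutes the change. That matters in hair cells loaded with Fluo-4 AM or a similar ester. There, organelles under the cuticular plate appear to hold dye that stays lit when transduction ends, and the remedy is to measure only the basal half.

This explant expresses a cytosolic protein indicator. No ester was loaded, and the smooth signal gives no hint of a separate apical pool. Keep the whole-soma outlines, because cropping them would discard useful signal.

Finish with the ordinary checks. Verify that acquisition settings match, that no pixels are saturated, and that the same cells are in focus in both stacks. Subtract background, remove cells that look damaged, and divide each post-treatment mean by its baseline. Use a mock solution change to assess bleaching and drift, and confirm that transduction was lost, for example by testing FM1-43 uptake in a parallel explant.

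If those checks pass, report the small decrease as measured, describing it as a change in fluorescence.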